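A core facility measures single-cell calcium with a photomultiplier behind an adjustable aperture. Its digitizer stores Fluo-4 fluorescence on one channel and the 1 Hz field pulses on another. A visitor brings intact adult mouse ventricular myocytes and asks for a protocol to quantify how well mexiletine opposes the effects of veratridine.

The detector sums light from one cell, so total peaks equal evoked peaks plus spontaneous peaks. Removing those aligned with pulses leaves the spontaneous count, U.

U rises once calcium loading passes a threshold. That load probably reflects sodium gained over many beats, acting through sodium/calcium exchange, so very few modified channels are needed. It follows that a dose based on channel potency can be a hundredfold excessive or worse. It drives irreversible overload, where U no longer measures anything treatable. Changing the detector changes none of this.

Therefore, select stable cells with U = 0 and apply about 20 nmol/L veratridine, anticipating events within minutes. The value is provisional, so trim it if cells head toward hypercontracture and nudge it up if U remains zero.

Run baseline, veratridine, the combination, and veratridine again for more than two minutes each. Turn off sweep averaging and take U from each period's last 50 continuous seconds. Across the same cells, suppression is 1 − (mean U in combination)/(mean U in veratridine). Confirm that U climbs again when mexiletine leaves.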